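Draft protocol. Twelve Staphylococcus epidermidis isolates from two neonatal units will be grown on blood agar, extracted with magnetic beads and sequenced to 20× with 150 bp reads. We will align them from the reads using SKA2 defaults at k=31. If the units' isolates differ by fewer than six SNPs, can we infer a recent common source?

Comments. The inference rests on finding little after an automatic filter. Filters tailored to typical positives remove atypical ones, so scarcity may be their own doing. Similarly, searching heat-sensitive cells only for altered essential proteins misses lost genes that matter only when hot.

Here the casualties are real k-mers seen fewer than five times, and their loss could falsely link the units. At 20×, that default minimum can discard most true SNPs, so do the following before inferring anything.

1. Run `ska cov`, including the shallowest isolates, and inspect the fit and trough.
2. Repeat `ska build` with the resulting `--min-count`, probably 3.
3. Recompute distances, allowing for about 10% missed SNPs, and sequence deeper if the link remains borderline.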